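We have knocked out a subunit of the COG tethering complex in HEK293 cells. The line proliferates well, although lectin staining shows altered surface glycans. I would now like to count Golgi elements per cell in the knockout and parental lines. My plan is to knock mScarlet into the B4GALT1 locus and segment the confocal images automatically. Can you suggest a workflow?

Choose a different label before making the donor. B4GALT1 is a glycosyltransferase, and such enzymes rely on COG-dependent retrograde traffic to stay in the Golgi. In your knockout it may be mislocalized or degraded, so the software could miss elements that are still present. A smaller tag cannot correct that. Tagging might also further weaken glycosylation, although that concern comes from limited yeast evidence and may not apply here.

1. Exclude glycosylation enzymes, nucleotide-sugar transporters and other COG-sensitive proteins.
2. Prefer a marker already tagged successfully in this knockout. Otherwise, try the peripheral cis-Golgi protein GM130, first checking it by antibody staining in both lines.
3. Edit both lines in parallel, including a control locus that you know accepts a tag. Change candidates if yours alone fails only in the knockout.
4. Confirm the fusion's position against an established Golgi marker in parental cells.
5. Compare total and Golgi-associated fluorescence between lines before setting segmentation thresholds.

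Finally, re-express the missing subunit and check that any difference in counts reverses.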